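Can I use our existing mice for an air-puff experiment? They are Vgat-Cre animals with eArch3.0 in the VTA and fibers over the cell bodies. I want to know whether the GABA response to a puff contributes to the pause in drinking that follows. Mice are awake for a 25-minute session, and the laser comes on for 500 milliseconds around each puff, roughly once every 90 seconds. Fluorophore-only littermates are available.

Yes, use them. I would suggest eNpHR3.0 if you needed minutes of unbroken illumination, because eArch3.0 suppression in these cells can wear off within a minute. Reports on that are limited and conflicting, so test it with full-length recordings if you ever adopt such a design.

Your light lasts half a second, with long rests between pulses, and Arch suits that job. Confirm that it reduces puff-evoked firing, give the littermates identical illumination, and compare drinking pauses between the groups as usual.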